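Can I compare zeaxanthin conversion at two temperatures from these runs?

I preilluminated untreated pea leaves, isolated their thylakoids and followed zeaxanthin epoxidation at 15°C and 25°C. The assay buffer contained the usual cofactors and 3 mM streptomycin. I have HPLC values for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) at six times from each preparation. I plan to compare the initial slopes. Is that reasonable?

In leaves fed streptomycin, zeaxanthin can linger even when Fv/Fm matches the controls. That slowing appears indirect, possibly following blocked photosystem II repair. Your leaves were untreated, however, and the antibiotic met only isolated thylakoids, where it does not appear to inhibit the epoxidase.

Go ahead as planned. Calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), at each time and fit the early, linear decline. Then compare the slopes between temperatures, pairing runs from the same preparation.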